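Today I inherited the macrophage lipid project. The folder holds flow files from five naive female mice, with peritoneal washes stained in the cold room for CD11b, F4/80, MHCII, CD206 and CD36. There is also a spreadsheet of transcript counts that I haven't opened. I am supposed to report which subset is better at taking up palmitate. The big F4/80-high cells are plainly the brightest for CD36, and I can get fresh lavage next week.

What do these files actually tell me? They show receptor on the outside of chilled cells, whereas uptake happens in warm ones. MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C. In naive peritoneum, the small MHCII+CD206+ cells take up more BODIPY C16 despite their dimmer stain, so brightness and size would both give me the wrong winner.

I need a better prediction first. I'll fix and permeabilize an aliquot, then stain for two hours at 4 °C with Fc block, gating on both MHCII and CD206. I expect more CPT1A and SDHA in the small cells, and more ACC1 and G6PD in residents. Then I'll look up Cd36 and Pparg in that spreadsheet. If transcripts and enzymes both favor MHCII+ cells, I'll trust them over the surface stain.

The uptake assay matters most, since it gives me the actual gap. I'll put one million cells in 200 µl RPMI containing 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red for 20 minutes at 37 °C. After two washes in cold BSA-containing buffer, I'll stain for viability and surface markers and run them straight away. Each mouse supplies one pair of subset values.

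Alongside that, I'll keep one aliquot cold, warm another for 20 minutes, and stain both for CD36. I want (warm − background)/(cold − background), with values above one suggesting that the cold stain understates availability. I must calculate this per subset, or the plentiful residents could hide the shift.

Last, I'll check the mitochondrial dyes. The high-uptake cells should have more TMRM signal with similar MitoTracker signal.

My report must stay modest. Internalized CD36 is only a hypothesis, dependence on CD36 needs blockade or deletion, and uptake doesn't prove oxidation. Enzyme profiles are only a guide, and I'd retest in inflamed mice or another tissue.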